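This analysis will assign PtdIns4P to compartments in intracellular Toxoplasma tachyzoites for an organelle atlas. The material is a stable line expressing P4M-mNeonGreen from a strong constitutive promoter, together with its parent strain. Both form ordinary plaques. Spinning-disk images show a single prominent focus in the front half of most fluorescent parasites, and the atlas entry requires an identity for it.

We will first test whether P4M created the focus. Abundant tight-binding probe can gather dense granule cargo into undersized vesicles whose cluster resembles the Golgi, without impairing growth.

Both strains will be stained for GRA3. Viewing only that channel, we will classify granules as dispersed, clustered or absent in at least 50 vacuoles per strain in each of three replicates. If cargo collects at the focus but stays dispersed in the parent, we will call the focus probe-induced. The atlas will use dim P4M or weaker-binding GOLPH3, at levels where GRA3 matches the parent.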